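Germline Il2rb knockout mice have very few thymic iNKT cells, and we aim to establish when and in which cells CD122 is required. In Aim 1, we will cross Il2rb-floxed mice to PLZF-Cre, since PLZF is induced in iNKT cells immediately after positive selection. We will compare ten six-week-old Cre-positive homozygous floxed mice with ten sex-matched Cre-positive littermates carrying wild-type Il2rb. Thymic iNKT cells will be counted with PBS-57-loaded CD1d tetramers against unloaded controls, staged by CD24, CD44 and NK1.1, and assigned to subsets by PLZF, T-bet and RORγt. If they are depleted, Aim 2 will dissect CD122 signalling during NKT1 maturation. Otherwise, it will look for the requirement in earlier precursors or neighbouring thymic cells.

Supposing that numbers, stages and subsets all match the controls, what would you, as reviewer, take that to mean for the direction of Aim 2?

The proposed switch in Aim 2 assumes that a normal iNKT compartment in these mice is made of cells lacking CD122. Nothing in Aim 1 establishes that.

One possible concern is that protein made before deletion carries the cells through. That depends on when excision happens, and the onset of PLZF tells us only when it can begin. Recombination of both alleles could be spread over several stages, with some cells escaping altogether. Those that delete after CD122 has risen would keep their receptor until it turned over or was diluted, and mature NKT1 cells divide little. Even finding that the mature cells lack the gene or the protein would not settle the matter, since they might have used the receptor before losing it.

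There is thus a real risk of normal numbers, stages and subsets despite an intrinsic requirement after selection. As reviewer, I would not let this result send Aim 2 toward precursors or neighbours. The applicants should first add CD122 to the tetramer panel and measure how much remains at every stage against the same stage in controls. They should also quantify excision in cells sorted from each stage. If substantial receptor persists into NKT1 maturation, the cross has left their hypothesis untested.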